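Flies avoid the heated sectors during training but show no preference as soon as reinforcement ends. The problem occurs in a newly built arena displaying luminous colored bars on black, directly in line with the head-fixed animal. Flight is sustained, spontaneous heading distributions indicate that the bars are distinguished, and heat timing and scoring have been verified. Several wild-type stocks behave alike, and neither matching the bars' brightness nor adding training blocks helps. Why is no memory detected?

My best bet is that the bars are too low. On black, colored bars are learned best in the upper visual field, and at or below eye level they can be distinguishable yet leave almost no memory. Avoidance during training does not prove learning, because flies can simply turn when they feel heat. In order of likelihood, I would check these:

- Center the bars about 20 degrees above the fly's horizon, keeping angular size, brightness and heat constant. The displacement is the arena radius times the tangent of that angle, or 0.36 times the radius. Level each head with the clamp oriented as in the rig, since an upward tilt brings raised bars back toward the eye's equator.

- Isolated bars on black may drive fixation that masks a learned preference. Suspect this if headings cluster tightly on bars with few switches, and try wider patches, keeping the background black.

- The heat may prompt escape but reinforce poorly. Check the aim and try somewhat higher and lower powers.

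Interleave level and raised bars with about 20 flies each, punishing each color in half, and examine the first 30 seconds of the test separately to catch fleeting memory. The best elevation may differ in your arena, so try 10 and 30 degrees if memory stays weak, and confirm your choice in fresh flies.

If none works, switch the whole arena's color by quadrant, which is an established assay. Should black upright and inverted Ts on white also fail, look at reinforcement and closed-loop gain.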